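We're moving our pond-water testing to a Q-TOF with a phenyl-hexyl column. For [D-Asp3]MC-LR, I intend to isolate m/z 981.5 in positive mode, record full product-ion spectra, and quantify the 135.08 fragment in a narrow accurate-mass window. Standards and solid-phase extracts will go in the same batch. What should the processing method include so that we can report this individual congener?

Include traces that distinguish isomers, because accurate mass on those two ions cannot. The dmAdda variants, missing an Adda backbone methyl, give exactly the same precursor and 135.08 fragment. They overlap the analyte on polar-embedded C18. Neither their overlap on phenyl-hexyl nor their usual level in water is established, so check your own runs.

Extract 539.3, 375.2 and 599.4 to identify the analyte. Then compare 553.3, 361.2 and 585.3 beneath that peak in pond extracts and the standard. A joint rise beyond the standard means the variants are present. Your resolution also lets you use 121.1011, which flags them even alongside the analyte's 135.1168.

For separate measurement, start by testing 539.3, qualified by 375.2. These identify well, but fade at low concentrations and still need quantitative validation on your instrument. Run a [Dha7]MC-LR standard to confirm separation, since it shares 539.3.

Keep your planned processing where the variant fragments are absent and sensitivity is adequate. Where they appear, report the isomers together until that validation is complete.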